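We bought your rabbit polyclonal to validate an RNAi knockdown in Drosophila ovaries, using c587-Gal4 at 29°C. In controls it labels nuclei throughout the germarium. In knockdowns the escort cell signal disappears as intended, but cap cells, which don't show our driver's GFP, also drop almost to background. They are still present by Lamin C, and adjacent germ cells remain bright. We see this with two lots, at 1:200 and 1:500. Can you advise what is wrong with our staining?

Your staining is probably fine, and the cap cells are most likely knocked down too. c587-Gal4 RNAi can deplete protein in cap cells even though they show no GFP. Bright neighbouring germ cells and the same result across lots and dilutions argue against a technical fault.

The possible causes are these, and the first two may act together:

- Weak adult driver activity is probably enough for RNAi but not for visible GFP. Anti-GFP staining of a nuclear reporter may reveal it, but a negative result won't exclude it.
- Developmental knockdown has persisted in these long-lived, nondividing cells, since c587 is active in most somatic precursors of the larval ovary. Rearing at 18°C alone may not spare them.
- Less likely, cap cells need a signal from escort cells to express your protein. Test this with another escort cell driver, mapping its knockdown by staining first.

Confirm the loss with an independent hairpin. To test timing, add tub-Gal80ts, raise the flies at 18°C, and shift adults to 29°C for about seven days, staining before and after. Cap cells may still lose signal, as Gal80ts won't block weak activity after the shift. Include unshifted siblings and a hairpin-only control to catch leak, and image everything at identical settings. Compare cap cells with control cap cells, using germ cells as your staining reference. Crossing c587 to G-TRACE can also show past and current activity, though it may miss weak expression.

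Keep using 1:500. If you have a phenotype, don't assign it to escort cells alone until it holds with another driver or cell-specific rescue, with staining confirming that cap cells have the protein.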